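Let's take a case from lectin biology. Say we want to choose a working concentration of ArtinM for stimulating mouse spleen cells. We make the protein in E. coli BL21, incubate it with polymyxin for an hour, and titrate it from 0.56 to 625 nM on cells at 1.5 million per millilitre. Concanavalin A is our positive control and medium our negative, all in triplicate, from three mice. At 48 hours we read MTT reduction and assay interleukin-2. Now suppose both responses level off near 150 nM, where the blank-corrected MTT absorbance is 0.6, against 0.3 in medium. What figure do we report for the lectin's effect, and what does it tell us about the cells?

Let's start with the arithmetic. Both absorbances are blank-corrected, so we divide 0.6 by 0.3 and get twofold, or a 100% increase over medium. We should then ask what produced that extra formazan.

Because our protein comes from E. coli, we might suspect lipopolysaccharide, which activates splenic B cells and could raise MTT reduction. To explain the result, though, enough would have to escape polymyxin to drive both readouts. Lipopolysaccharide is a poor inducer of interleukin-2 in spleen cultures, and our two responses level off at the same concentration. That fits a lectin acting on T cells much better. Residual endotoxin could add a little to the MTT signal, but it is unlikely to change our choice of dose.

Next we ask whether twice the signal means twice the cells. MTT reduction depends on both the number of living cells and the reducing activity of each. Activated lymphocytes enlarge and raise their metabolism well before dividing, and at 48 hours they have had time for only their first divisions. Meanwhile, many unstimulated spleen cells die, so our denominator has probably fallen since plating. Enlargement and better survival could together give twofold with little division. That limits what we say about proliferation, but leaves MTT a perfectly useful measure for a stimulation titration.

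So we report that ArtinM at about 150 nM gives a twofold MTT signal, 100% above the medium control at 48 hours, and we take about 150 nM as our working concentration. The culture has twice the total reducing activity of the control, and the accompanying interleukin-2 supports T cell activation. We should not call this a doubling of cell number. If we later want to measure division, we can use dye dilution or EdU incorporation.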